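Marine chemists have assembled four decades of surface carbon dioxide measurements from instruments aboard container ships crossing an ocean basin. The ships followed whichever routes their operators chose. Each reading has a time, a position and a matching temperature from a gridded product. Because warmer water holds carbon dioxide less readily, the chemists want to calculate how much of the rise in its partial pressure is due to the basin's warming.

Commerce chose the positions, so position may depend on year. Suppose that temperature follows

T = month effect + a × centered latitude + g × longitude + w × year + error,

where w is the true warming rate. Suppose also that, at a given latitude and month, sampled longitude averages L + v × year. Substitution gives

T = month effect + gL + a × centered latitude + (w + gv) × year + error.

A regression on month, latitude and year therefore returns w + gv. With illustrative values of w = 0.015°C per year, g = 0.08°C per degree and v = −0.25 degrees per year, it returns −0.005°C per year, so warming appears as cooling.

The complete grid has v = 0. Hence, fit that regression to both the complete grid and its sampled cell-months, weighted like the chemistry, and compare slopes and intervals. Their difference estimates the bias.

Real routes are messier, so investigate any gap by fitting the sampled cells' fixed monthly climatology, whose trend reflects sampling alone. While a gap remains, report carbon dioxide trends for the sampled waters without assigning a share to basin warming.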